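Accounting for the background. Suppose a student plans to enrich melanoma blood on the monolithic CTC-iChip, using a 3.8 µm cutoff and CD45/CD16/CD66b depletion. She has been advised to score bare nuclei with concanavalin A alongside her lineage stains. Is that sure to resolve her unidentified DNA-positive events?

It resolves most of them. In this preparation, bare nuclei are the largest background class, roughly half, and a DNA dye alone passes them as cells. Together with leukocytes, erythroblasts and megakaryocytes, they account for over 90% of nucleated background, leaving a small remainder unidentified. Whether they enter with the blood or arise in handling is unsettled, but the panel counts them either way. She should gate DNA-positive, tumor-marker-negative events and record those with concanavalin A but no CD45/CD16, glycophorin A or CD41 as bare nuclei before interpreting the rest.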